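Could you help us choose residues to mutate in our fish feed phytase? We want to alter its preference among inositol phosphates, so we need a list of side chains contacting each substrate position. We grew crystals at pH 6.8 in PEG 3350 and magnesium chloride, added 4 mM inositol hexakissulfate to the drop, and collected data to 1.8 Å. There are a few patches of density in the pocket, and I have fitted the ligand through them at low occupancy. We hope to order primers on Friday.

A contact list from this model could send you after the wrong residues. Those patches may be water and free ions, in which case the ligand's orientation is arbitrary. Sulfated mimics can be about a hundred times weaker just 2.5 pH units from where they bind well, and a pH that suits phytate may leave your analogue unbound. Please postpone the primers until you have a convincing complex.

Start with the assay, because it determines everything else. At a fixed substrate concentration, obtain IC50 values from pH 6.8 down to well under your activity optimum, and measure Km alongside. For competitive inhibition, Ki = IC50/(1 + [S]/Km). Estimate occupancy as [L]/([L] + Ki), where [L] is the soak concentration, and expect less in a salty crystal.

Next, grow crystals as usual and move them to the most inhibitory pH at which they still diffract. Prepare the soak from scratch, with concentrated buffer to resist carryover and with ligand near saturation. For pH 3.0, try 10–25 minutes at 16 °C in 0.6 M glycine, 20% PEG 3350, 20% glycerol and 9 mM inhibitor. Warm the 30 mM stock to 42 °C before diluting it.

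Cryoprotect with 22% PEG and 30% glycerol, leaving pH, buffer and inhibitor untouched. Damage calls for a quicker soak or a gradual pH change. The recipe has not been broadly validated, and dropping your magnesium salt may help in itself, so follow your measurements when choosing the pH.

Then calculate an omit map. Look for the ring and all six sulfates, and use the axial one to establish which position faces which residue. If the pocket stays vacant, reexamine pH ahead of longer incubation or cocrystallization.

Finally, list side chains within about 4 Å of each well-resolved group. Treat these as candidates, and test the mutants on real substrates at your working pH.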